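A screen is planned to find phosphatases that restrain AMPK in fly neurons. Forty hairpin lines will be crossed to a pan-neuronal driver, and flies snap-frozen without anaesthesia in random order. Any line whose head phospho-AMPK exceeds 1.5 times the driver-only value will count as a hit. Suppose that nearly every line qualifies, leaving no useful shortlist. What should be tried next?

Stress during collection is the obvious suspect, but identical rapid freezing in random order should not favour the hairpin lines.

Notice instead that every candidate shares something that the baseline lacks. When a blank leaves out the vehicle as well as the active feature, everything carried in that vehicle can look positive. Assays for tagged proteins in delivery particles meet this problem: untagged particles give light too, and a buffer blank cannot show it. Here the shared element is hairpin expression, so irrelevant phosphatases would be listed as regulators.

Limited evidence shows that a neuronal hairpin with no fly target can raise head phospho-AMPK two- to threefold, possibly by activating the RNAi machinery. That alone clears this screen's cutoff. Adding undriven controls or second hairpins would not exclude it. Rerun the candidates beside a driven GFP hairpin from a matching library and three driven hairpins against genes unconnected with AMPK. Express each result relative to the GFP hairpin, set the cutoff above the spread of these controls, and confirm the survivors with mutants.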